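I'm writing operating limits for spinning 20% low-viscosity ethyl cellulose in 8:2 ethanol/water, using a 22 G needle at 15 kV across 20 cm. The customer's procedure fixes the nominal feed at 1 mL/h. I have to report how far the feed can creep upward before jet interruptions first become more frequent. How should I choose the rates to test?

Any search for an upper limit raises the question of whether the first failure is final, since a process governed by competing rates can worsen and then recover. This solution does so. It spins badly near 10 mL/h, yet can give a steady jet and bead-free, porous fibers at 100–150 mL/h, probably because fast flow outpaces drying at the tip.

That would mislead someone who reported the first failure as the greatest possible throughput. Your number, however, is defined by where trouble begins, and no recovery farther up can move it.

Use an ordinary stepwise increase. In a fume hood, with the collector grounded, count interruptions over a fixed period at 1 mL/h, then go up in small increments, starting each with a clean tip. Stop when the count clearly exceeds the baseline, repeat the settings on either side, and report that boundary.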